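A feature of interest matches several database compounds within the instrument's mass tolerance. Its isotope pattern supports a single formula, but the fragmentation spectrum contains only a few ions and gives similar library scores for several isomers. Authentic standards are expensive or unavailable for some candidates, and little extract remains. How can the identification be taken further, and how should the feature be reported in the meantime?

Use the remaining extract for one targeted comparison against the most plausible standards, after narrowing the candidates.

1. Rank isomers using biological context, retention behavior and SIRIUS or MetFrag, and check that the feature isn't an in-source fragment.
2. Buy or borrow the best one or two, and optimize separation on those first.
3. Acquire targeted MS/MS at roughly 10, 20 and 40 eV, then spike a small aliquot to check coelution. Low-volume inserts conserve extract.
4. If isomers remain unresolved, try opposite polarity, another column chemistry or ion mobility.

Meanwhile, report the formula, m/z, adduct, mass error, retention time, fragments and all candidates as Schymanski level 3, or level 4 if only the formula is supported. Even a matching standard is inconclusive if other isomers behave identically.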